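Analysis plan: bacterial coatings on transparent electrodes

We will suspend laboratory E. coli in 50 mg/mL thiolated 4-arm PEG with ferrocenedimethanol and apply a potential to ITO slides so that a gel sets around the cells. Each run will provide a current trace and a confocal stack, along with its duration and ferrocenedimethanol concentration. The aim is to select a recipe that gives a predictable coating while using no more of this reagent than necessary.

The analysis will establish a working mediator concentration before it considers duration. Pooling all runs into one curve of thickness against charge would mislead us, because below about 2 mM ferrocenedimethanol, charge accumulates with little gel growth. Live cells probably reduce the oxidized mediator, which then returns to the electrode without crosslinking anything. Time helps only when oxidant delivery outpaces that loss.

1. We will label about 0.1% of the PEG with a fluorophore distinct from the cell signal, since cell positions cannot reveal empty gel.
2. We will hold cell density and the delay after loading constant. Settling can raise cell counts without changing thickness.
3. Starting with 5 mM at +0.8 V, we will cover 0.5–5 mM and 10–120 s, with cells present throughout.
4. We will rinse each gel and measure its thickness and trapped cell number from the stack.
5. We will calculate charge, Q = ∫I dt, and mean current density, Q/(area × time).
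6. We will plot both outcomes against Q separately for each concentration and compare runs of equal charge. This is the deciding analysis. A concentration that leaves the gel thin as charge rises will be rejected in favor of a higher one.
7. Where gelation fails, we will substitute inert beads of similar size. Gel formation with beads would implicate the cells.
8. We will choose a concentration safely above the minimum and only then adjust time. At 5 mM, we expect roughly 60 µm in 60 s, growing approximately with the square root of time and rarely passing 100 µm.

The 2 mM guide applies to this formulation and to runs of up to two minutes. Much longer runs are untested, and diversion by cells is inferred. A change of organism, mediator or electrode will require a new calibration.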